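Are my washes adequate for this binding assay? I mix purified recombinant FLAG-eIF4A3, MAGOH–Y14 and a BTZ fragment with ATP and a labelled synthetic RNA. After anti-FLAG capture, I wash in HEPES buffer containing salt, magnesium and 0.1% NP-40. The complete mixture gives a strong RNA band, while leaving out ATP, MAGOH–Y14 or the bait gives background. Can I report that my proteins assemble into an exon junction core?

Keep your current washes and report the result as core assembly.

Gentle washing becomes misleading when the RNA has been incubated in a splicing extract. There, eIF4A3 can join splicing complexes, probably through protein contacts, and bring down RNA that it has never clamped. In that setting you would include 1% Empigen BB during binding and washing. It removes the loose association, while the locked eIF4A3–MAGOH–Y14 complex survives without crosslinking.

Your tubes contain only purified proteins and synthetic RNA, so there is no spliceosome to bridge the bait to the label. The remaining concerns are ordinary sticking to beads and RNA binding by individual proteins, and your omission controls address those. A signal that needs both ATP and MAGOH–Y14 is what you expect when eIF4A3 closes on RNA and is locked shut.

For the figure, subtract the no-bait signal from each pulldown, divide by the input signal and multiply by the fraction of input loaded. Repeat with independent assembly reactions and show the omission lanes beside the complete mixture.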